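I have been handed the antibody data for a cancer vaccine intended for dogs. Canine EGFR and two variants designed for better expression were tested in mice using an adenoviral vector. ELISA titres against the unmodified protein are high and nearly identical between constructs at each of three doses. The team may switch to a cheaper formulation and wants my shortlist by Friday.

Before I cross anything off, I need a comparison in a weaker format. Adenovirus may supply so much antigen per cell that a mediocre design looks fine. The three doses don't settle it, since dilution could just leave fewer cells making the same excess. That mechanism is a hypothesis, and I have no evidence for this antigen, so I'll test for a hidden difference.

For antibodies, I could use 5 µg of protein in squalene emulsion. However, injecting equal amounts of protein would bypass an expression advantage, so I'll start with 1.5 µg of mRNA in lipid nanoparticles, primed and boosted intramuscularly. My wild-type pilot must land above background and well below the adenoviral titres.

I'll budget ten mice per group, adjust for the pilot's scatter, and calculate titre ratios with confidence intervals for each platform. A repeatable winner stays if it folds properly and is no worse in our final formulation. A variant goes if its intervals exclude a useful gain. Benefit in dogs will need its own test. On Friday, both variants stay listed.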